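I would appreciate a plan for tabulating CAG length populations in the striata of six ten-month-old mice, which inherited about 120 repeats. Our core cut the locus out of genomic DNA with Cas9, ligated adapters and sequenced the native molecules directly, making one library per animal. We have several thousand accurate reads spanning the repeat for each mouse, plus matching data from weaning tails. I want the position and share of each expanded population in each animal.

You can build that table from the libraries you have. Local peaks need independent replicate reactions when long, expanded repeats are measured by PCR. In that setting, peaks can shift between reactions despite a large DNA input, possibly because a few templates supply much of the product. Your core sequenced native molecules, so there was no amplification, and you can count how many molecules support each feature. Ordinary histogram analysis applies.

1. Keep reads that pass your quality filter and contain both flanks. Make sure each molecule contributes one read or one consensus.
2. Count the repeat units in each read, using the same software settings throughout.
3. Take each animal's inherited length from the mode of its tail data. Use the tail distribution's width as a baseline, and define the expanded region by one rule for all mice.
4. Plot each striatal histogram as a fraction of that animal's retained reads.
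5. Fit a mixture model to the individual lengths, choosing the number of components with a penalized criterion such as BIC. Compare the fit with the histogram, since a smooth, skewed distribution can need several components without having separate peaks.
6. Resample the reads with replacement and refit to obtain intervals for positions and shares. As a quick check, a share f among N reads has a counting standard error of √(f(1 − f)/N). A 10% share among 3,000 reads would therefore be uncertain by about half a percentage point, or more if components overlap.
7. Tabulate each population's position, share, intervals and supporting read count, along with the animal's total expanded fraction.

Describe the shares as fractions of sequenced molecules, since recovery can depend on length. For any later group comparison, treat the mouse as the experimental unit.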